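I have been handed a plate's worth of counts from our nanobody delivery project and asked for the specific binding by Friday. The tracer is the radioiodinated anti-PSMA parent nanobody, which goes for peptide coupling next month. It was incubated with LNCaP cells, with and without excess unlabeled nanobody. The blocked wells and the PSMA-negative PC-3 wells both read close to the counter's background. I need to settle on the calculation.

Subtracting blocked counts works when the competitor leaves receptor-independent binding alone. With penetratin attached, a nanobody can stick to receptor-negative cells, and competitor may remove some of that signal, so I would have to measure and discount that drop. This tracer has no peptide yet, though, and it hardly binds PC-3 cells. There is no appreciable background to displace. I will calculate total minus blocked on LNCaP as usual, express it as a percentage of added activity per cell amount, and report it with the combined error.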